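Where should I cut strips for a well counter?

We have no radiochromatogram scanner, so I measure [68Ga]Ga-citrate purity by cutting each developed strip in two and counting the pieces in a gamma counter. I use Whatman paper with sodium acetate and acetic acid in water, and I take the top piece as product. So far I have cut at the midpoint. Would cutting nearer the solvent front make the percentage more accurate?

Changing the strip material matters more than moving the scissors. With your paper and buffer, uncomplexed gallium can run as two bands, at roughly Rf 0.2 and 0.95. Gallium citrate is also at 0.95, so any top piece containing the product contains that second band too. Your result would be high by however much free gallium moved, and two tube counts would give no warning.

Switch to iTLC-SG, where the free metal and the citrate lie at about 0.1 and 0.9 respectively.

1. Mix 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid into 100 mL water.
2. Develop one strip with generator eluate and another with product. Slice both into 1 cm pieces and count them to build profiles. Require a single eluate band near the start, with only background in the product zone. Reports from different labs are mixed, so slice an eluate strip of your present paper as well to see whether you are affected.
3. Load a few microlitres of each batch and let the solvent climb about 8–10 cm, keeping conditions the same as for the controls.
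4. Cut in the empty stretch between the control bands, usually around Rf 0.5.
5. Count both pieces in the same geometry and within the counter's linear range. Subtract background and correct to a common time, since the half-life is only about 68 minutes.
6. Calculate purity (%) = 100 × top / (top + bottom). Above 95% is the usual specification.
7. Run a further iTLC-SG strip in acid-citrate-dextrose solution A and calculate colloid (%) = 100 × bottom / (top + bottom). Free gallium accompanies the product here, so this strip cannot measure it. Step 6 has already excluded the colloid.

If step 2 fails on iTLC-SG, try those strips in methanol/acetic acid (9:1), with fresh controls. Verify the separation afresh before using it for any other gallium tracer.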